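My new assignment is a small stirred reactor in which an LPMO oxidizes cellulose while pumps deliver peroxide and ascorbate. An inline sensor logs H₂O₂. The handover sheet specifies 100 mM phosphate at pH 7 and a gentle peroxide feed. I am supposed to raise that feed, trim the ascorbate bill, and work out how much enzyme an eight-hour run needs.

Both changes push toward limiting re-reduction, the point where slower copper reduction starts costing product. Phosphate can impose a roughly tenfold slowdown and also shorten enzyme life, neither of which gentle feeding need reveal. Evidence is sparse, so I will run a matched MOPS reactor before buying more enzyme.

In each buffer, I will measure initial consumption after a peroxide pulse, then follow sustained feeding. When peroxide accumulates, I will add ascorbate first. Recovery suggests reduction was limiting. If only fresh enzyme restores consumption, I will blame inactivation and compare total turnovers.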